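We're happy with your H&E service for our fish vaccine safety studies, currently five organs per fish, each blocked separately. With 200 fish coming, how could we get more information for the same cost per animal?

I'd put several organs in one block, since histology cost mostly follows block and slide numbers. Two blocks per fish would take you from 1,000 to 400. Ask for a quote on this plan:

1. Combine liver, spleen, kidney, heart and gut in one cassette, trimmed to about 3 mm.
2. Use the second for gill and injection site body wall, which may need decalcifying.
3. Spend the savings on pyloric caeca with pancreas and fat, where intraperitoneal vaccine reactions concentrate, and on blinded lesion scoring or a trichrome for fibrosis. Martius scarlet blue shows both collagen and fibrin, revealing possible thrombi that gross scores miss. Stain controls too, since unvaccinated fish can have fibrin deposits and a vaccine link is uncertain.

Pilot five fish first, because small pieces can miss the section plane, and embed similarly sized tissues together. For fish under about 4 cm, whole body sagittal sections are better still, as they show adhesions in place.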